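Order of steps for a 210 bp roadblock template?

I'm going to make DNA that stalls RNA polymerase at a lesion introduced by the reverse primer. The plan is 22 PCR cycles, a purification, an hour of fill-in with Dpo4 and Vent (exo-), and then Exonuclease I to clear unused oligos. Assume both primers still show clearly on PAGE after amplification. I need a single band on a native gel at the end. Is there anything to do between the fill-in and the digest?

Yes, run a silica column as soon as the fill-in finishes, so that both polymerases and the dNTPs are gone before you digest. Putting Exonuclease I directly into this mixture at 37 °C can give primer dimers when spare primers are around. It's a lesson from hands-on work, not a controlled experiment. Dpo4 probably extends briefly paired primers, and the nuclease won't touch the resulting duplexes.

The shortcut is only for PCRs with no detectable primer left. Yours will have plenty, so purify, switch to a compatible buffer containing magnesium, and then add the exonuclease.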